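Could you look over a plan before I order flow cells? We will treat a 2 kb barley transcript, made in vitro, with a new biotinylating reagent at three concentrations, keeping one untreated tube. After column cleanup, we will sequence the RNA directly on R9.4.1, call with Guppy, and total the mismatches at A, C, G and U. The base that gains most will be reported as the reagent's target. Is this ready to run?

Your last step assumes that a reader makes its mistakes exactly where the disturbance lies. When a sensor takes in several units together, though, a change in one can upset the calls around it, and the calls that were already marginal are probably the first to fail.

This pore senses about five nucleotides, and its weakest call is U. Biotinylated cytidine raises pooled mismatches mostly at U, in step with dose. If your adduct behaves similarly, you could report a cytidine reagent as uridine-specific, with a convincing curve to support it. Subtracting the untreated totals won't help, because the increase itself is at U.

Keep the totals for dose response, but identify the base from single positions. Sequence several independent untreated preparations, calculate mismatches / (matches + mismatches) at every position, and subtract that position's control rate. Count the bases in the highest and lowest 5%, about 100 sites each. Your candidate should be enriched at the top against both the bottom and the whole transcript. Since your reagent is new, add a standard made with biotinylated CTP, and check that the ranking returns C.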